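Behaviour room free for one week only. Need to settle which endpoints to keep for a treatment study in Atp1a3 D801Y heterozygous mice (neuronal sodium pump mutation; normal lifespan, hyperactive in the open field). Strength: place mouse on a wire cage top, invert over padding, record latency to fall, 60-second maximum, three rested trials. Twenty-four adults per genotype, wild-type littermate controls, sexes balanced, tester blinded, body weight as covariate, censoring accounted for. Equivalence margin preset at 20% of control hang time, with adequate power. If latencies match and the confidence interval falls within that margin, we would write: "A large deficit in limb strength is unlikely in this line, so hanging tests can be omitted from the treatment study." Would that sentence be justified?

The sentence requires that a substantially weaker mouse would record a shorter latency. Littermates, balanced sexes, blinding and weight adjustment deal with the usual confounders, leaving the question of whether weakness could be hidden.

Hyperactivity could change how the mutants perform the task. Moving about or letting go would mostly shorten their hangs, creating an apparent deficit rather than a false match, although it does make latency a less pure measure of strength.

The reverse possibility is the one that threatens the sentence, namely a change in technique that lengthens a weak animal's hang. A grid supplies holds for all four feet and the tail, and the score rewards remaining motionless as much as climbing. A narrow confidence interval would then establish equal times without establishing equal ability, and a longer limit need not help.

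The stated facts leave open whether this occurs, and hyperactivity might even suggest otherwise. Only experimental results, as yet few, suggest an answer. Impaired mice commonly become less mobile when inverted, and some secure themselves with hooked hind paws or coiled tails. Their times can look normal despite a marked deficit on a task that removes those options.

The sentence is therefore unjustified. The week should include a single-rod test alongside filmed cage-top trials scored for holding strategy. A metal rod 3 mm across, mounted between posts over padding, requires the mouse to raise its hindquarters and move along it. Three trials capped at 60 seconds suffice, with reaching a post credited as completion. Poor rod performance would not separate weakness from incoordination, but it would identify a hanging endpoint worth keeping for the treatment study.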